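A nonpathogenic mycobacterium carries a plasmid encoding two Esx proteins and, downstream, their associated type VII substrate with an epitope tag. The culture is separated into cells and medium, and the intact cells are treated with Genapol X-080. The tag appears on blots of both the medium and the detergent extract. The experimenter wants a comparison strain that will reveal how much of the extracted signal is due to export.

Write the extract signal as E = S + B, where S depends on export and B is background. At comparable expression, a control gives C = R + B, where R is its remaining export-dependent signal. Thus E − C = S − R, which equals S only if R is zero.

Protein in the medium appears nowhere in this equation, so its disappearance cannot establish that condition. Indeed, a secretion motif mutation can stop release while leaving C close to E, making the difference vanish.

The control must therefore remove extractability while preserving production. Deleting both upstream esx genes can do so, although this is known from just one substrate. Retain the promoter, the substrate's ribosome-binding site and its entire tagged gene. Blot cells, medium, extract and extracted pellet from each strain, with lysis and endogenous surface markers. Require a clear cellular band and none in medium or extract.

If extract signal persists, R and B remain unresolved, so test a mutant of the secretion system. Because E measures only extractability, establish exposure separately by immunostaining intact cells.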